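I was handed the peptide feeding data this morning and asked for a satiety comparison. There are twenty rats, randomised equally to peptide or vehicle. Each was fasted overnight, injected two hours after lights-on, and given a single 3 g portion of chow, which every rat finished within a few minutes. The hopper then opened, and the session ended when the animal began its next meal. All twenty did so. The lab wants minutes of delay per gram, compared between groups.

Before I divide anything, I should recall when that ratio misleads. In freely feeding rats, meals arrive on top of earlier food, so their size is a poor guide to fullness. And when sizes vary, dividing spreads the baseline wait over different denominators, which flatters small meals. With records like that I would carry fullness forward using square-root emptying and regress intervals on it.

Here, though, each rat ate one identical portion after a fast. There is no earlier meal to carry forward, and the denominator never changes. Reconstruction would give about 3 g for everybody, leaving no variation from which to fit a slope. The ratio is just the interval in different units, so the usual analysis is sound.

My steps are these.

1. I will confirm that the same criterion for starting a meal was applied in every cage.

2. I will take each rat's interval from finishing the portion to starting its next meal. Everyone resumed eating, so there are no unfinished intervals to handle.

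3. I will divide each interval by 3 g, giving one value per rat.

4. I will plot all twenty values by group. If they look reasonably symmetric, I will use Welch's t-test, and if they are strongly right-skewed, I will run it on their logarithms.

5. I will report the group means and their difference with a 95% confidence interval, or the ratio of geometric means if I took logarithms. I will show the raw minutes alongside.

In the write-up I will describe this as the delay following a 3 g meal in fasted rats during the light phase. I will not extend it to other portion sizes or to free feeding, and it will not tell us the mechanism of any difference. It does answer what the lab asked, so I am going ahead with the ratio.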